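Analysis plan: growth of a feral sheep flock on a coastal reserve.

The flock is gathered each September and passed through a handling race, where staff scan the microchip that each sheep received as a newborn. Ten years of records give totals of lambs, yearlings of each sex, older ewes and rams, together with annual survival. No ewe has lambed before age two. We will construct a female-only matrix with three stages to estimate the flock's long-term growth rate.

Recruitment will be based on lambs per adult ewe. Where sheep are aged by sight, yearlings of both sexes can slip into the ewe total, and the remedy is to pool all yearlings with ewes and give yearling females double weight in the model. Here, each scan links a sheep to its birth record, so no such adjustment is warranted.

For every September, we will calculate R = lambs / ewes aged at least two. Assuming an even lamb sex ratio, female lambs will equal 0.5 × R × A, where A is adult females at that gather.

With SL, SY and SA denoting annual lamb, yearling and adult survival, the matrix rows will be [0, 0.5 × R × SY, 0.5 × R × SA], [SL, 0, 0] and [0, SY, SA]. R will come from the September that ends each interval.

We will confirm that the recruitment formula returns half of each recorded lamb total, then estimate growth by projecting through the annual matrices.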